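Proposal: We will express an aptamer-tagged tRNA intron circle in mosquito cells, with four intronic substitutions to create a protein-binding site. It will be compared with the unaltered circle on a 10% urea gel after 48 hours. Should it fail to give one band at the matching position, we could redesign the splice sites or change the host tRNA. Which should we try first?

Review: Both fallbacks assume that a molecule which runs differently has a different length. Yet anything that retains structure in a gel is sorted by shape too. Your four changes lie within the ring and could refold it, so you might spend weeks repairing splicing that was already correct.

In a fly reporter, a few substitutions can retard the circle with no change of junction, and a single junction can appear as a doublet, probably because of conformation or modification. In mosquito cells this is only a suspicion, but it is easily checked. Before either redesign, amplify both circles by RT-PCR with divergent primers and sequence the junctions, taking doublet bands separately. If they match, keep the construct and report that no splice-site change was detected. Rebuild only if the boundaries differ.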